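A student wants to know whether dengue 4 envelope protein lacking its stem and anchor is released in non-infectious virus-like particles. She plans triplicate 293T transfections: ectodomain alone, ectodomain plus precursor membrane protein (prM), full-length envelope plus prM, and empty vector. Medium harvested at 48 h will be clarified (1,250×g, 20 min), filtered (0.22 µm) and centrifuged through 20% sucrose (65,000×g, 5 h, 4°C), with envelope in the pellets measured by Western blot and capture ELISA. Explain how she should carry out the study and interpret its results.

The spin separates by sedimentation rate. Soluble envelope monomers and dimers, at roughly 3 to 6 S, should stay above the cushion, while much faster subviral particles pellet. Full-length envelope plus prM provides the positive control, and empty vector defines background.

Aggregated ectodomain could also pellet. However, clumps would need dozens of subunits while remaining small enough to pass the filter. Secretory quality control retains most misfolded protein, and the medium is dilute, so aggregation is unlikely to dominate in fresh, unfrozen harvests from healthy cells. It matters mainly for a faint signal, as does carryover of abundant soluble ectodomain. Cellular vesicles also pellet, so attachment to these needs excluding before a positive result is given a structural interpretation.

She should proceed as planned, keeping lysate, input medium and post-spin supernatant, draining the pellets carefully, and calculating the fraction of secreted envelope that sediments. Both assays need antibodies recognising the ectodomain. If the positive control pellets but ectodomain stays in the supernatant, it is released as soluble protein. Signal confined to the lysate means failed secretion. Substantial ectodomain in the pellet supports particulate release, and comparing the two ectodomain conditions, allowing for expression, shows whether prM is required. Such pellets should then be checked for detergent-sensitive flotation, which distinguishes membranes from aggregates, and by immunogold electron microscopy for regular, envelope-bearing particles before being called virus-like particles.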